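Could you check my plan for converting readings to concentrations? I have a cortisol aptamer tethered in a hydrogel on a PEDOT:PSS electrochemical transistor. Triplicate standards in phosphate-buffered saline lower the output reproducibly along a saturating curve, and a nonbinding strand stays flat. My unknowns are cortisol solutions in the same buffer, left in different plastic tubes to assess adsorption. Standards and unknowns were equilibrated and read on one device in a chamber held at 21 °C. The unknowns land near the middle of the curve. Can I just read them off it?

A hasty conversion that took lower output to mean less cortisol would rank your tubes backward. Your standards show that more cortisol lowers the output, and reading the unknowns off that curve is correct.

Such curves become unreliable when a sensor is calibrated at one temperature and used at another. Cortisol is neutral, so the signal depends on the aptamer changing shape, and warming or cooling can cancel or invert that change. Your standards and unknowns were all read at 21 °C, in one buffer on one device, and the response there is clear. You need no measurements at other temperatures.

1. Subtract the baseline from each reading to obtain the signed change S.
2. Fit the standards to S = Smax·c/(K + c), where c is concentration, K is the apparent dissociation constant, and the plateau Smax is negative.
3. Convert each unknown with c = K·S/(Smax − S).
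4. Report the concentrations with uncertainty from the replicates and the fit.

Your readings are well below saturation, so go ahead and compare the tubes.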